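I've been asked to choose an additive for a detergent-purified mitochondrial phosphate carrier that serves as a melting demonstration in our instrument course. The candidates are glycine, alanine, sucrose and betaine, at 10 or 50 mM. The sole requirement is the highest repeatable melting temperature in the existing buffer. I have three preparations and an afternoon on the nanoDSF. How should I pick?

Ranking small shifts on one protein makes me pause, because compounds can stabilize a protein without being recognized by it. Glycine and alanine can give mitochondrial carriers roughly 0.5–1°C at just 10 mM, by an unknown route. If I were hunting for a substrate, that could mislead me, and I would need carriers with unrelated substrates alongside.

But I'm only being asked for a higher melting temperature. A nonspecific degree is a real degree, and finding it in other carriers wouldn't change my choice. I'll run each additive at both concentrations on all three preparations, subtract the matching buffer baseline, and take the condition with the largest consistent increase.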